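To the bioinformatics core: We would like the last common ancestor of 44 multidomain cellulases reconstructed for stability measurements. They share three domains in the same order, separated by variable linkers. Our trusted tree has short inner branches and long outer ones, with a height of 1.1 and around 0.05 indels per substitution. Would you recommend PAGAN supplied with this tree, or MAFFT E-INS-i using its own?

Thank you for the details. The first option appeals because it uses more of what you know. With methods that only approximate the best solution, however, extra knowledge may pay off unevenly, and a benefit across most of the output says little about any chosen part.

Your chosen part is the deepest node of a hard family. Errors concentrated there would go straight into the synthesised enzyme, and a low melting temperature could be mistaken for an ancestral trait.

We recommend E-INS-i. Under conditions like yours, giving PAGAN the true tree improves most ancestors but makes those near the root considerably worse. The cause hasn't been identified, and the evidence is from simulation, so real families may rank the programs differently. Still, MAFFT's L-INS-i and E-INS-i have the better record at the root, and the latter suits several domains separated by linkers.

We propose running it with `--genafpair --maxiterate 1000`, alongside PRANK, which gains from a correct guide tree at all depths and will receive yours. Both alignments will go untrimmed into marginal reconstruction on your tree, with indels inferred by likelihood. You will get two root sequences, with every disagreement flagged for review before you order a gene.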